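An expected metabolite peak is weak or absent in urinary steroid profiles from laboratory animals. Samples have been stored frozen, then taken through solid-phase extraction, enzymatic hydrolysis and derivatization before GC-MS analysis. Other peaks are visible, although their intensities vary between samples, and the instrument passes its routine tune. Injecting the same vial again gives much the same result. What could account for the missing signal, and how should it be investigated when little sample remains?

My first suspect is sample preparation, particularly incomplete derivatization or hydrolysis, provided this metabolite has been seen in your species and sex before. If the expectation comes from human profiles, question that first, since rodents in particular excrete different metabolites, and much of the total in feces. In mice, for example, tetrahydrocorticosterone can be undetectable even in healthy males. Repeatable injections argue against a random injection fault, but a passing tune doesn't test the inlet or column. The varying intensities may simply reflect urine concentration.

Start with checks that use no urine. Compare internal standard areas and peak ratios across samples, then extract the target's characteristic ions and look for partly derivatized forms. Inject a freshly derivatized authentic standard to confirm its response and retention time, since a column trim can move a peak outside its SIM window. If it tails or stays weak with fresh reagents, replace the liner and trim the column.

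Next, spike standard into spare pooled urine before extraction, before hydrolysis and just before derivatization, and see where recovery falls. A poor result even from the last spike suggests moisture, old reagent or hindered hydroxyl groups, so dry completely and use fresh reagent, with TMS-imidazole and longer heating for hindered steroids. If only the first spike is lost, test the cartridge flow-through and washes, then weaken the wash or strengthen the elution.

Free standards won't test hydrolysis, so include a glucuronide and a sulfate control. E. coli glucuronidase leaves sulfates intact, and Helix pomatia enzyme cleaves only some and can convert certain steroids. Use fresh enzyme at the correct pH, about 5 for Helix or 6.8 for E. coli, and add solvolysis for resistant sulfates.

Only when those controls work should you use one study aliquot, ideally with a labeled internal standard, keeping every fraction. A smaller final volume and SIM will improve sensitivity. If recovery is good and the peak is still absent, report it as below the detection limit and look for alternative metabolites in full scan, or try LC-MS/MS for intact conjugates. Mice hydroxylate steroids extensively, so if these are 21-hydroxylase-deficient mice, look for tetrahydroprogesterone with three extra hydroxyls, which a human panel can miss.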